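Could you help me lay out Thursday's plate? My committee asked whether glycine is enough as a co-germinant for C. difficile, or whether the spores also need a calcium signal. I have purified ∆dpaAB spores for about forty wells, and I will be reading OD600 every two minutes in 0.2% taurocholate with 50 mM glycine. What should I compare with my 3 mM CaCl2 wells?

Most people would reach for excess EGTA, but that also removes the low-micromolar calcium these spores seem to need, probably as a cofactor, making the signal look essential. Use untreated buffer with no added calcium instead. Germination there means the signal is dispensable.

In other wells, titrate 0–50 µM EGTA, concentrating on 2–10 µM. At the lowest dose that largely blocks germination, run no addition, EGTA, equimolar CaCl2, and both. Even partial rescue supports a separate trace need, provided that calcium alone does not stimulate. Stay cautious, since EGTA binds other metals too.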